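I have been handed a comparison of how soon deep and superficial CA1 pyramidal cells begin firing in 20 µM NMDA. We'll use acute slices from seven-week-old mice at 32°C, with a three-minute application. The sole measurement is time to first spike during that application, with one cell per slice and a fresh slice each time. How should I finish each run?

This resembles experiments in which a stimulant stays in the tissue and the excitation it causes keeps itself going. After NMDA and plain washout, some neurons of this age never repolarize, probably because depolarization relieves magnesium block before the drug has left. When cells must be followed for an hour, that loses data and may favour resistant cells, hence the five-minute chase with 100 µM APV.

But the damage can only bias something measured afterwards, or a sample chosen by recovery. My latency is already recorded when washout starts, and the slice is never used again. Some cells may well stay depolarized without changing any of my numbers. I'll include cells regardless of recovery, switch back to ordinary saline, discard the slice, and flush the chamber as usual before the next.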